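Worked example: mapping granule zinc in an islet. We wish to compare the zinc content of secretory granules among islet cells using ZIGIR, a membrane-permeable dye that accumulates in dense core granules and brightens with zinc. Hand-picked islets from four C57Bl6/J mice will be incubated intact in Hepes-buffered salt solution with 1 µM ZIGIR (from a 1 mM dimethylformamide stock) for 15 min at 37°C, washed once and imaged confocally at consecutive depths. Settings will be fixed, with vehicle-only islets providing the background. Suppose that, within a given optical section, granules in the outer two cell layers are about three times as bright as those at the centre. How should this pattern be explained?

I'll follow the dye, since brightness depends on how much reaches a granule as well as on the zinc inside. It starts at 1 µM in the bath, and an isolated islet has no blood flow, so it must enter from the surface. A small molecule diffusing freely could cover a 50 to 75 µm radius in roughly seconds. But this one partitions into membranes and accumulates in granules, of which each beta cell has roughly ten thousand. The outer cells therefore capture it as it arrives, and the loading front advances far more slowly than free diffusion would. After 15 minutes, I would expect a loaded rim and an underloaded core, easily differing threefold. One wash removes free dye without evening that out, and vehicle-only islets cannot correct for it.

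Next I follow the light. A single optical section is at one height, but the islet is rounded, so its centre lies beneath more tissue than its edge. Scattering by granules dims the centre despite fixed settings. This could add substantially in deep sections, though much less in shallow ones.

Could the rim really hold more zinc? Mouse islets do have a mantle enriched in alpha and delta cells, which makes that tempting. But the beta cells that dominate the core store insulin with zinc and should have the most zinc-rich granules, so cell identity predicts, if anything, the opposite pattern.

I would explain the bright rim mainly as limited dye penetration, with some optical attenuation, and would not report it as threefold higher granule zinc. To check, I would extend the loading time and see whether the bright zone moves inward, then compare intact islets dissociated after staining with cells dissociated before staining. A dim beta cell population found only in the former would confirm unequal access. For the zinc comparison itself, I would use uniformly loaded dispersed cells identified by cell-type markers.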